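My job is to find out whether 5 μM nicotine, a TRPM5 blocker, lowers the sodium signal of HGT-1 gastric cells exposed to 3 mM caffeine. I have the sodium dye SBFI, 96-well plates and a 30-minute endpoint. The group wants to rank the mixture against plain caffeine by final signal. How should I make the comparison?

Comparing wells with and without a blocker makes me pause. If a drug touches a second process feeding the readout, both effects get booked to its named target. Drugs used to measure autophagy, the cell's recycling, can on long exposure alter reporter counts even in cells incapable of it.

Nicotine does lower resting sodium in HGT-1 cells, so crediting the whole drop to TRPM5 could exaggerate that channel's role. For such a claim I'd need knockdown, especially as the alternative blocker, TPPO, raises the signal itself at 500 μM.

But I'm only ranking treatments by final signal. A lowered baseline is a legitimate part of nicotine's effect, whichever route produces it. I'll simply compare caffeine with caffeine plus nicotine, using six wells each in four independent experiments, and report the 340/380 nm ratios relative to vehicle at 30 minutes.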